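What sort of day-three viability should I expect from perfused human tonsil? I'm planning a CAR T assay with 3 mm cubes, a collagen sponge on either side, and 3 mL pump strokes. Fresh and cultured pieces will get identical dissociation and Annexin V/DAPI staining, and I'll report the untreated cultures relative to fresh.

People usually worry about dissociation damage, but your identically processed baseline largely accounts for that.

Look instead at the repeated flushing of an openly porous holder. Cells that aren't fastened down can ride out with each stroke, and never appear in a tissue measurement. That's probably why sponge-mounted tonsil sheds lymphocytes. Its viability falls as well, so expect a value below fresh, plus a loss of cells that the percentage won't reveal. Both leave less room to detect killing.

You'll do better with 0.5% agarose in place of sponges: 300 µL at 40 °C per four cubes, set before you start the pump. Measure the gain in a pilot, as the evidence is limited and tonsil may still fall short of fresh. Don't cut the gel away for fear that its pores will block your CAR T cells. Add them to the medium at 24 hours, and enough get in to reduce live B cells over the next 48.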